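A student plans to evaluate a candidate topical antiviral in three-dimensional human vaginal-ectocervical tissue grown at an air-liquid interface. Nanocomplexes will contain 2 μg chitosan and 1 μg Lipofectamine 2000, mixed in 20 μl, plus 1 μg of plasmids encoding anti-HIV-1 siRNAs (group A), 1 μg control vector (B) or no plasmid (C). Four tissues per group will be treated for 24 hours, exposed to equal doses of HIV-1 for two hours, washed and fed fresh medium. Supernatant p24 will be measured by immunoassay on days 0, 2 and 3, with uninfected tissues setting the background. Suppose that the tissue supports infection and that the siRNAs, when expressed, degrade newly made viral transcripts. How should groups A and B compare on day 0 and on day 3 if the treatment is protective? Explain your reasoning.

Day 0 comes too early for the virus to have integrated and made new protein, so any p24 above background is inoculum that survived washing. The siRNAs act on new transcripts and cannot remove that protein.

The carrier deserves some thought, because chitosan can loosen epithelial junctions, cationic complexes can bind virions, and Lipofectamine can affect viability or proliferation. To mimic protection, however, these effects would have to differ between A and B, which receive the same carrier and mass of DNA. Only injury severe enough to suppress infection in both would spoil the comparison, and that is unlikely with a few micrograms on stratified tissue. Group C is less well matched, since it has no DNA to offset the positive charge, so B is the proper comparator.

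The tissue and insert can also retain inoculum and release it slowly into fresh medium. This would add a similar amount of p24 to both groups and shrink the apparent percentage inhibition. It would hide protection only if it swamped new production. Given that the tissue supports infection, I would expect it to set a floor, with a continued rise in B between days 2 and 3 supporting real replication.

If the treatment is protective, A and B should have similar, low p24 on day 0, possibly above the uninfected background. By day 3, B should have risen clearly, while A should be substantially lower because fewer viral transcripts survive to make Gag and new virions. A need not reach background, since some inoculum remains and not every susceptible cell will receive plasmid.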